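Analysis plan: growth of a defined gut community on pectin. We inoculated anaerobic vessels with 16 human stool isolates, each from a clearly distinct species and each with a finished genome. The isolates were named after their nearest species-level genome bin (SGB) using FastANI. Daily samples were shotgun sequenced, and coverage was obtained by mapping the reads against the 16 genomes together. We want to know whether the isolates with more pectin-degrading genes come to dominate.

A marker-based profiler such as MetaPhlAn recognises organisms by selected genes, so it can report an isolate under a different SGB from its nearest whole-genome match. When isolates are joined to such profiles, this can produce false absences or borrowed abundances. One would then profile simulated reads from every bin and adopt the profiler's label wherever it consistently differed.

Here, coverage comes from mapping directly to our own genomes. Each value already belongs to a known isolate, and changing its SGB name would change no number. We will therefore proceed without simulation.

1. Divide each genome's mean depth by the sum of all 16 mean depths in that sample to obtain relative abundance.
2. Count the annotated pectin-degrading genes in each genome.
3. Join the two tables by isolate identifier, keeping SGB names for display.
4. Calculate each isolate's change in abundance from the first day to the last, and average across vessels.
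5. Plot that change against gene count and report the Spearman correlation.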